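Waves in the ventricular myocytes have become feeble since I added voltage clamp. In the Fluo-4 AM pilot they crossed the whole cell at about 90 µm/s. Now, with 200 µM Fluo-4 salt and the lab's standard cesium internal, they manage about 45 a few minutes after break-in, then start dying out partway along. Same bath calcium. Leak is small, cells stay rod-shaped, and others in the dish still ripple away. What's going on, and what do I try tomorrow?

You are most likely dialyzing in too much calcium buffer. Check the recipe, because standard cesium internals often contain 5 to 10 mM EGTA. As it enters, it captures calcium between release sites and lowers resting calcium and SR load, so waves slow and then fail. The delay after break-in and the healthy neighbors both fit.

Tomorrow, make the internal without EGTA or BAPTA, omit any calcium added to balance them, and reduce Fluo-4 to about 50 µM, since the dye is itself a fast buffer. Include 5 mM MgATP and about 5 mM phosphocreatine at pH 7.2. Alternate old and new internals, measuring speed at two, five and ten minutes. Sustained waves with the new one would largely settle it. Expect more contraction.

If they still fade, suspect falling SR load. Holding near minus 80 mV with little pipette sodium favors calcium extrusion. Use about 10 mM sodium and give ten 100 to 200 ms steps to 0 mV at 1 Hz before each measurement. To check load, apply 10 mM caffeine and integrate the exchanger current, comparing early and late cells on the low buffer internal.

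Cesium can also impair SR release, so try potassium if your experiment allows. Your fallback is amphotericin perforated patch with Fluo-4 AM, which stays closest to the pilot.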